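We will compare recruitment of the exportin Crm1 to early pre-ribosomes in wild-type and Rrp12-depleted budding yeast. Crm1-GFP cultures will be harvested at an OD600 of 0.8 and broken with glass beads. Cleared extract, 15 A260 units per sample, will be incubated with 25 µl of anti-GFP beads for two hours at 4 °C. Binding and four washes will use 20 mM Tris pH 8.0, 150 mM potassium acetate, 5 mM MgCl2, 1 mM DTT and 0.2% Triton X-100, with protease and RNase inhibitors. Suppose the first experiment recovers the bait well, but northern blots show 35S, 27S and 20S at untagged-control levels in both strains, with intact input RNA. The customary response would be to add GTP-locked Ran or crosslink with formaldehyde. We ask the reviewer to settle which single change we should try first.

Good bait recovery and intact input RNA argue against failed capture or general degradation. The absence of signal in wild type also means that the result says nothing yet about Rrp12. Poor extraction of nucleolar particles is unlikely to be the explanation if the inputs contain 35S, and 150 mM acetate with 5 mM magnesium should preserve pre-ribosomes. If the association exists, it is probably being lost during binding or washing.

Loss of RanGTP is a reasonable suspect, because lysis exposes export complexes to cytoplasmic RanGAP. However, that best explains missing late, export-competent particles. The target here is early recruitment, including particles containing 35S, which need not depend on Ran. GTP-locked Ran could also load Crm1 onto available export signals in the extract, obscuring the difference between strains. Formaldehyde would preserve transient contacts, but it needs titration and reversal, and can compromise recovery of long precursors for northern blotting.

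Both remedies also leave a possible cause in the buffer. How much could a different buffer reveal for the same effort? One extract divided between two substantially different formulations holds growth, breakage and starting particles constant. Recovery in either would locate the loss in the binding and washing conditions, with no added factor driving recruitment and no crosslinks to reverse. Varying a single ingredient would be a weaker first test, because the result offers no way to choose among salt, pH, magnesium and detergent.

That logic justifies a comparison but cannot name the winner. Experimental work with yeast Crm1 has found that a standard pre-ribosome buffer can give only background, whereas a phosphate buffer containing EDTA and phosphatase inhibitors retains 35S, 27S and 20S without extra Ran. Why it works remains unsettled, and the support is qualitative and limited to this exportin.

Replace the entire binding and wash buffer first. Use 25 mM sodium phosphate at pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, keeping the protease and RNase inhibitors. Run it beside the original on divided wild-type extract, and require enrichment over an identically treated untagged sample before drawing any conclusion about Rrp12.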